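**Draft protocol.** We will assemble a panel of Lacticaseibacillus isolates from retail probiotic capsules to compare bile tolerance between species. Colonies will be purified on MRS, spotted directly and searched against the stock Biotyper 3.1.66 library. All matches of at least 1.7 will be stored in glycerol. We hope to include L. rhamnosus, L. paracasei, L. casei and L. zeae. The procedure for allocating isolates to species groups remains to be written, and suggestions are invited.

**Comments.** The groups being compared are close relatives, and the only evidence of membership so far is a best match. Such matching can split one species between two names, probably because profiles overlap and the references don't cover every strain. Seeking out a rare name then tends to collect the mistakes.

The rare name here is L. zeae. Filling that group from the printout could leave you comparing a species with itself, and presenting strain differences as species differences.

For this material, preparation and library, L. zeae at 1.7–2.0 is most likely L. rhamnosus, which can miss its own entries although it has many. That rests on one laboratory's experience, so allocate by testing:

1. Hold L. zeae and L. casei calls unassigned, and respot weak ones with 70% formic acid.
2. Begin with L. rhamnosus primers known to exclude both species. Run L. rhamnosus as the positive control, and L. zeae, L. casei and L. paracasei as negatives.
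3. Take negatives with amplifiable DNA through L. casei and L. paracasei assays, then housekeeping gene or genome sequencing, since 16S separates L. casei from L. zeae poorly.
4. Verify positives with a second assay and place them with L. rhamnosus, even if that empties the L. zeae group.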